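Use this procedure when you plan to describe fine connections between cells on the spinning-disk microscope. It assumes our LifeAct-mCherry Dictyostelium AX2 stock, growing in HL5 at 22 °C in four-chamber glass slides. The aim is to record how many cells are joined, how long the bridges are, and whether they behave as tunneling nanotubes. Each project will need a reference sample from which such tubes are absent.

Make the reference with cytochalasin D. Latrunculin B looks suitable because the tubes are actin-based, but here it makes them over ten times more numerous.

1. Seed all four chambers equally with vegetative cells. The drug responses described here may not carry over to starved cells, other media or other doses.
2. Give one chamber vehicle, one 10 µM latrunculin B, one 50 µM cytochalasin D, and one both drugs. Bring DMSO to the same level throughout, so that solvent cannot explain a difference.
3. Incubate for 30 minutes. This falls within the 20 to 60 minutes over which both effects are known to hold.
4. Image the cells alive. Fixation damages tubes and could make a failed control look successful.
5. Count tubes and connected cells in brightfield, or add a membrane stain and image promptly. Do not score from mCherry, because a bridge that has lost its F-actin signal may still be there.
6. Check the vehicle and latrunculin chambers. Expect a few percent of cells to be joined in the first and about a third in the second. The rise is the normal response, so do not take it as evidence that the bridges are something other than nanotubes.
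7. Examine both cytochalasin chambers, where you should find no tubes. Spend most of your time on the one with both drugs. The natural rate of roughly one tube per hundred cells is easily mistaken for zero, whereas clearing a latrunculin-treated culture is unmistakable.
8. Replace the drugs with fresh HL5 and watch for normal shape and crawling. Most of the extra latrunculin tubes go within 30 minutes. We cannot take good health after 50 µM cytochalasin D for granted, so record recovery explicitly.
9. Approve cytochalasin D as the reference if latrunculin alone maintains or increases tubes, both cytochalasin chambers have none, and the cells recover. If bridges survive cytochalasin or the cells do not recover, repeat with another dose or inhibitor.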